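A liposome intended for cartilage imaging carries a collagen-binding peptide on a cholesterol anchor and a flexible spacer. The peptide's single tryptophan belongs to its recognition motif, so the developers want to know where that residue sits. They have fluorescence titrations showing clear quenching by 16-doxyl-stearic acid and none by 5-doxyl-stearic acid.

The natural first move is to assign tryptophan the stronger quencher's nominal depth. But quenching reflects proximity, so it depends on the overlap between all the positions that both groups visit.

A buried residue usually overlaps both probes. A surface residue can still meet 16-doxyl, probably because the flexible chain curls upward. Quenching by that probe alone therefore determines no depth. This explanation is inferred and leaves the silent 5-doxyl partly unexplained, so verify its incorporation.

Locating the residue requires a quencher that approaches from water, such as acrylamide. If the excited state decays at rate 1/τ₀, quencher at concentration [Q] adds a rate kq[Q]. Unquenched over quenched intensity becomes

I₀/I = 1 + kqτ₀[Q] = 1 + Ksv[Q].

Measure Ksv with and without liposomes, exciting at 290 nm, alongside an untagged control. Burial restricts collisions, sharply lowering Ksv, and reduces polarity, usually shifting emission blueward.

Unbound peptide shows neither effect, so establish binding separately with the membrane dye di-8-ANEPPS. Binding, largely retained Ksv and emission near 350 nm together imply a surface tryptophan.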